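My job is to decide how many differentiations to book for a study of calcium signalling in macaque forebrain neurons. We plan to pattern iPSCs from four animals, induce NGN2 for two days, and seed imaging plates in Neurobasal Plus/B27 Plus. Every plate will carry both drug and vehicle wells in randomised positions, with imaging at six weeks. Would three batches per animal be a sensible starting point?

Batch variation is what everyone will ask about, but having both treatments on every plate keeps it from masquerading as a drug effect.

I'm more concerned by something all the batches share: the cells enter their long-term medium before their identity has had time to settle. A developing cell can be diverted by what it is fed. If every replicate is diverted alike, repetition only gives a more precise answer about the wrong cell type.

For human NGN2 neurons, seeding directly into Plus promotes a posterior identity even after forebrain patterning, perhaps because the supplement supplies retinoids. They go on firing, so I wouldn't expect calcium activity to expose the change. Whether macaque neurons do the same needs testing, or twelve consistent batches could persuade us of a forebrain drug response that we never measured.

Three per animal is a reasonable provisional booking, but I'll schedule a pilot first, built around postponing Plus. The cells will get six days of BMP, MEK and WNT inhibition, finished before doxycycline starts. I'll seed them in standard Neurobasal with retinoid-free B27 and change to Plus on day seven, alongside sister wells given Plus from seeding or not at all. Two weeks after seeding, I'll compare FOXG1, TBR1 and HOXA1. If the delayed wells hold their forebrain profile as well as those without Plus, I'll carry that condition to six weeks and use its variability to set the final number of batches.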